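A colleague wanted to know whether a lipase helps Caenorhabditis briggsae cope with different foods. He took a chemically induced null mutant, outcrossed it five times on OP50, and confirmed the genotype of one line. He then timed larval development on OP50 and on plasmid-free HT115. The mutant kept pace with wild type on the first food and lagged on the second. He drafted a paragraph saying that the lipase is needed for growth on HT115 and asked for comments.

Development time reflects how the whole genome responds to a food, including mutations nobody has genotyped. In C. elegans RB2355, a background mutation in a copper importer is nearly silent on OP50 but severe on HT115, with no RNAi involved. One stock cannot tell us how often this happens, especially in another species, but his design cannot exclude it. Five outcrosses leave a mutation 5 cM away in about three quarters of lines.

The essential addition is an independent lipase null, ideally made by CRISPR in his wild type. He should compare it with wild type and several outcrossed lines on both foods, timing three replicates of over 50 animals to mid-L4 and allowing at least five days. Bleached eggs and pure lawns matter, because just 1% OP50 can make an affected line look healthier.

If the new null grows normally on HT115, the old line's background is the likely cause. If both alleles lag and restoring the lipase rescues them, his paragraph stands.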